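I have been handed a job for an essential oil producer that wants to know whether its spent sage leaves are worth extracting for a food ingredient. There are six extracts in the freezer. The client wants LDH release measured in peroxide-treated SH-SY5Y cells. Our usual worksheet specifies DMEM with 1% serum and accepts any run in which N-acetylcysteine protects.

That worksheet could make me reject a useful extract. DMEM with serum can mask protection, and N-acetylcysteine would succeed regardless. I'll transfer half the cultures to serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day early, find peroxide doses that injure both sets equally, then give extracts and peroxide simultaneously for 24 hours. Rescue can emerge there without pretreatment. Applying this to extracts is an extrapolation from one compound, carnosic acid, so I'll run that at 5 µM in both media before believing any negative.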